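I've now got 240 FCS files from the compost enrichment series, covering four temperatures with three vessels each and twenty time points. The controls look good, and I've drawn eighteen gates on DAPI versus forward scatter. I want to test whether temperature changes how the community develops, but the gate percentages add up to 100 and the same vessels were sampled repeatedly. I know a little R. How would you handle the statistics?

I'd analyse log-ratios of the gates and treat the vessel as the replicate, so you have twelve independent units.

1. Export counts for non-overlapping gates, add 0.5 if there are zeros, and apply a centred log-ratio transform to handle the fixed total. With samples in rows, use `z <- log(x) - rowMeans(log(x))`.

2. Run `prcomp(z)` and join each vessel's points in time order to see the trajectories.

3. For the main test, subtract each vessel's own mean from each transformed gate, which isolates change over time. Reshape to twelve rows and 360 gate-by-time columns, then run `vegan::adonis2(dist(wide) ~ temp, data = vessels, permutations = 9999)`, with temperature as a factor. This permutes whole vessels. Report R² and p, and check spread with `betadisper`.

4. To see which gates respond, fit `value ~ temp * splines::ns(time, 3)` for each in `nlme::lme`, with a random vessel intercept and `corCAR1(form = ~ time | vessel)`. Adjust the eighteen interaction p-values using Benjamini-Hochberg.

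If samples are missing, average within early, middle and late phases before step 3. Skip pairwise permutation tests, because three vessels against three cannot give p below 0.1. Remember, too, that these changes are relative, so claiming that a population grew requires cell concentrations.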